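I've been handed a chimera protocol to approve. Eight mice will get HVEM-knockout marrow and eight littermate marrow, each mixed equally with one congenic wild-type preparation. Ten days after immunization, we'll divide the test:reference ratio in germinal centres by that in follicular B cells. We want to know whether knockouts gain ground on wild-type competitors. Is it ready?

My denominator is a living population exposed to the cells under test, and a denominator that drops inflates a ratio. It's like the inhibitor that depletes its kinase, so that the phosphorylated fraction rises on a blot without any more phosphorylated protein. Here the knockouts may well suppress their neighbours, which would mislead me if I claimed that the knockouts themselves expand more.

But we're asking only who gains ground. Expanding faster and holding a rival back both count as winning, so separating them can't change the answer. The littermate mixes cover allotype effects, and the follicular ratio covers engraftment. I'll run it as written, compare the ratios between groups, and report relative fitness.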